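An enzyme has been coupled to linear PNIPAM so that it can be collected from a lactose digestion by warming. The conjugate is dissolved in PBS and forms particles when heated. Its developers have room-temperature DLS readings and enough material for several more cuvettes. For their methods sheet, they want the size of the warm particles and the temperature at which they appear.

Start with the chains. Nothing crosslinks them, so particle size is decided as they gather during the transition, and quicker warming yields smaller particles. In water, uncrosslinked PNIPAM keeps this imprint despite waiting, which explains how slow steps can mask nearly all the shrinkage of blended particles. In PBS, hot particles may also keep sticking together for hours. Hence, at fixed concentration and final temperature,

hot diameter = f(heating rate, medium, time since heating).

A leisurely scan lowers the rate and lengthens the time, and both favour larger sizes. A reproducible value requires fixing all three arguments.

Take five readings at 25 °C, jump to 60 °C at 10 °C/min or faster, wait about 30 seconds and immediately take five more. Run a water control, and check unconjugated enzyme for heat-induced aggregation. Quote the achieved rate, buffer and elapsed time with 100 × (1 − hot/cold), where a negative value means growth. Find the onset in a separate stepped run. Evidence for conjugates is limited, so try a second rate to gauge your own material's sensitivity.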